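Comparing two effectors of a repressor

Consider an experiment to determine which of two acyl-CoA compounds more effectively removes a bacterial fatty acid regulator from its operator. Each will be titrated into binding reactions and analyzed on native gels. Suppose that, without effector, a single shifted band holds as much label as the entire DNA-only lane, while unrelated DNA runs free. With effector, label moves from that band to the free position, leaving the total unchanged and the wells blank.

The telling detail is that the shifted band contains the whole probe input before any effector is added. All of the DNA begins in a soluble complex that enters the gel, so any later gain in free probe must come from that complex.

Matters differ when a protein precipitates with DNA. Micromolar His-tagged Csa3 keeps both promoter and unrelated DNA out of the gel, and its ligand increases free probe while a faint shifted band persists. In such a case, a release claim needs separate accounting of insoluble material and an affinity measurement in cleared solution. The fatty acid regulator shows specific binding, clear wells and conserved signal, so the ordinary analysis applies.

For each lane, subtract background and divide the free signal by the DNA-only total. Plot this fraction against effector concentration, keeping protein and probe concentrations the same in both series. Fit the curves and compare their midpoints and plateaus across replicates. Report the compound that frees half the operator at the lower concentration as the more potent effector under these conditions.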